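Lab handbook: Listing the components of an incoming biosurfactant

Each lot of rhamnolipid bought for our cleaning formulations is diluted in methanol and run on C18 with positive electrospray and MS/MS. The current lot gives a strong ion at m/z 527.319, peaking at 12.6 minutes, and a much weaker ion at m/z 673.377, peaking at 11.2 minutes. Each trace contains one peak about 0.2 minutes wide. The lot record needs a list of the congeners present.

The two ions peak 1.4 minutes apart, with the heavier one first. That is the normal order for a genuine di-rhamnolipid and its mono-rhamnolipid on C18, so both belong in the record.

A weak ion one rhamnosyl residue (146.0579 Da) above a strong one is suspect when the two share an apex and peak shape, because electrospray can apparently add rhamnose as well as remove it. However, an ion made in the source appears only while the compound that supplies it is eluting. These peaks do not overlap, so the usual identification applies.

1. Match the accurate masses. The sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10 are calculated at m/z 527.3191 and 673.3770, and the observed ions agree with them.

2. Save the overlaid extracted ion chromatograms. They document that each compound has its own peak, which is the basis for counting two. The low intensity of the earlier peak is no reason to reject it.

3. Assign the chains from each peak's MS/MS spectrum, since the intact mass gives only their combined composition. A loss of 170.131 Da indicates a terminal saturated C10 unit, and the other chain follows by difference.

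4. Compare retention times with standards if they are available. A name supported by neither a standard nor NMR should be marked putative, as in any identification.

5. Enter one mono-rhamnolipid at 12.6 minutes and one di-rhamnolipid at 11.2 minutes, with their masses and chain assignments, so that later lots can be compared with this one. No extra source experiments or purification are needed to count both.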